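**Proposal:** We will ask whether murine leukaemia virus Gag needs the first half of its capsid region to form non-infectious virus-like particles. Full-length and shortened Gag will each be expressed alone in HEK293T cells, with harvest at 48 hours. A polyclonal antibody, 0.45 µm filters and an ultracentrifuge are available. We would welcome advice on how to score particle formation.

**Review:** Your equipment points towards collecting whatever sediments and calling it particles. Such pooled measures overstate their target whenever something else enters the pool. Exercise physiologists meet this when they score drink minus urine as retained water, and so credit a rich milk drink with water lost in stool.

Your antibody would detect Gag in any form, so unassembled material could make an essential region seem optional. HIV-1 Gag lacking its capsid N-terminal domain can give a strong pellet band without recognizable particles, probably by riding on shed membrane. The evidence is thin, and for your protein this is only a suspicion.

Please make electron microscopy the deciding assay, since a band can't establish that particles exist. Fix cells at harvest from independent transfections, add an empty-vector control, and examine thin sections. Full-length Gag should show spherical buds and free shells. Require these of the mutant before calling the region dispensable. If you find only dense membrane patches despite a good band, image the pellet as well.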